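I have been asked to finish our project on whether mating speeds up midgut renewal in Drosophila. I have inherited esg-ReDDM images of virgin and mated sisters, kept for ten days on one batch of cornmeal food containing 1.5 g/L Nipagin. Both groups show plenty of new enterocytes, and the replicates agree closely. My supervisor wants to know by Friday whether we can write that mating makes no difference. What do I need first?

I should inspect virgin vials daily for slime before accepting this null. Virgin food can grow a microbial film despite preservative, probably because no larvae churn it. Microbes stimulate gut stem cells, so my controls could have risen to the mated level. Close replicates would not reveal a problem they all share.

If I find film, I will repeat with 3 g/L Nipagin in both groups, matching solvent and transferring every day or two. That dose rests on bench experience, so I must confirm clean surfaces, normal survival and laying, and low virgin renewal.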